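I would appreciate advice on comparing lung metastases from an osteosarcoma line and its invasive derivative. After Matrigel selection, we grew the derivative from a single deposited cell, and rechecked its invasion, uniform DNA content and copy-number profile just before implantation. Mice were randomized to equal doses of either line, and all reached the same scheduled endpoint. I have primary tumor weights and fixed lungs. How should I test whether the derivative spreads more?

You can compare the groups directly. Attribution becomes difficult when an enriched pool still contains parental-like cells that may take over in the animal. That calls for measuring each population in the inoculum and lesions. Your derivative is a freshly verified single-cell clone, so that carryover is absent and fixed lungs will serve.

Section every lung at the same spacing, and have someone unaware of the groups count metastases, counting a lesion that spans sections only once. Treat each mouse as one observation.

Compare counts using negative binomial regression with cell line as the predictor, and report the ratio of mean counts with its 95% confidence interval. Also give the proportion of mice with any metastasis, using Fisher's exact test for that comparison. Show primary tumor weights alongside these results, since larger tumors may shed more cells.

If the interval lies above one, conclude that this clone produces more lung metastases than its parent in this model. Extending that to invasive cells generally would take independent clones and further tests.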